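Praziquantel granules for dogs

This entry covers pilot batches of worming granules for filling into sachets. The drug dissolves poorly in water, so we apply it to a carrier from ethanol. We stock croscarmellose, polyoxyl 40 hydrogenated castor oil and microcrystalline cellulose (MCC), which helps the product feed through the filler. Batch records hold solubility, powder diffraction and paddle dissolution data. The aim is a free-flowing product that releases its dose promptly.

1. Load the drug onto croscarmellose alone. Knead 2.5 parts with one part drug and 0.25–0.75 parts surfactant dissolved in minimal ethanol. Wetting all the powders together is easier, but MCC dried with drug solution can either delay or hasten release.
2. Hold at 40 °C for a day to remove the ethanol, then collect the 0.3–0.85 mm fraction so that batches are comparable.
3. Only now add MCC, which can improve flow without ever being wetted. Stop when Carr's index, 100 × (tapped density − bulk density) / tapped density, reaches roughly 20% or lower.
4. Prepare two references: a dry blend, and the full formula dried with its MCC and sieved alike. Experience varies among labs and this order is unproven for praziquantel, so it needs confirming here.
5. Rank all three by early dissolution, including a ten-minute sample. A highly soluble, barely crystalline batch can still be the slowest.
6. Set the surfactant level last, from early release, because raising it may not rescue a poor order of addition.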